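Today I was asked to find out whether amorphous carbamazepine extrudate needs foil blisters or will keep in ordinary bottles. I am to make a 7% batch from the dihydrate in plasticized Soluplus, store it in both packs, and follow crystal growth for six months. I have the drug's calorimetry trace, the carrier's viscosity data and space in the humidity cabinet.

I cannot judge packaging if my strands start out seeded with crystals. A single blended feed risks that, since the dihydrate's disorder after drying can vanish before the Soluplus softens. So I will melt polymer and plasticizer upstream, cool them to about 60 °C, and meter in the dihydrate separately, right before a 90° kneading block. Only strands that look crystal-free under the polarizing microscope will enter the cabinet. Nobody has established how well this material keeps, so I will also record its starting water content.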